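When does "off" mean zero?

In an MRI room, switched-off lights can still emit radio noise, probably because their electronics remain powered. Comparing lights on with lights off misses noise common to both states, and wrongly clears the lighting of blame.

In irradiated soil, a few hardy bacteria can survive and regrow once water is added. Someone who assumes that the soil is dead will attribute their colonies to a strain introduced on purpose, overstating its growth. Both references retain what they supposedly exclude.

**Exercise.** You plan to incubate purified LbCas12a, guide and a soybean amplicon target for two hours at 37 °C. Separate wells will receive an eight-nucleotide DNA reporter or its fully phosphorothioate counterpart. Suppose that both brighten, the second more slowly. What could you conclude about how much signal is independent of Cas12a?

**Solution.** The comparison relies on an unverified zero, and a weakened process can still yield plenty of signal. The modified reporter, like the darkened room, may include the very source being excluded. Calling its rise independent of Cas12a could overstate background, so no estimate is justified.

Activated LbCas12a can cleave reporters carrying phosphorothioate or 2′-O-methyl throughout. Locked nucleic acid (LNA) gives complete protection only at every position. Reports conflict, so check by running phosphorothioate, all-LNA and DNA reporters with and without target. Estimate each cleaved fraction as (F − F0)/(Fmax − F0), where F is the signal with target, F0 that without, and Fmax that of equimolar, identically labelled, fully digested DNA. Use as background only a reporter whose fraction stays within noise of zero while DNA's climbs.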